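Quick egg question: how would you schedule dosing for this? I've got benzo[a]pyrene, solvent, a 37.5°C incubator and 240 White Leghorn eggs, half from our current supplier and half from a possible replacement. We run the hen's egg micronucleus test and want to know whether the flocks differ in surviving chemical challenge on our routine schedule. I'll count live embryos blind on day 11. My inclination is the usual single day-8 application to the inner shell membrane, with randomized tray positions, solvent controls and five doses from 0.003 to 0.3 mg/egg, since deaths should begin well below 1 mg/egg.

Two flocks across five doses and a solvent control give twenty eggs per group. The doses span a hundredfold range in roughly threefold steps, reaching about 5 mg/kg in a 60 g egg. That can reveal a substantial shift in survival across the curve, though a subtle one may escape detection.

Apart from chemical sensitivity, eggs from two suppliers can differ in fertility, storage and transport damage. A day-11 count would register all of these if eggs that never developed were scored as killed. However, the usual day-8 procedure involves candling and dosing viable eggs, and each flock's solvent controls account for later losses from opening, vehicle and background mortality. Randomized positions keep incubator gradients from following supplier, while blind counting does the same for scoring judgment.

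The flocks might also differ slightly in egg mass or developmental stage, altering the effective dose or the metabolic activation of benzo[a]pyrene. A mass difference of 10% is small beside threefold dose steps. More fundamentally, those differences would accompany the replacement eggs into every routine assay, so they belong to the practical effect being measured.

Timing would matter if three days left both flocks almost untouched, since equal survival would then say little. By day 8, though, the embryo has a functioning liver able to activate such compounds, and the vascular membrane beneath the application site provides uptake. With deaths expected well below 1 mg/egg, the range is reasonably placed, even though the exact lethal threshold remains uncertain. Dosing earlier might increase mortality, but would compare the flocks at a stage the laboratory does not ordinarily treat. Repeated applications would likewise change both exposure and handling, making the result less relevant to the choice of supplier.

Keep the single day-8 application to the inner shell membrane, with the five doses, solvent controls and blind day-11 count as proposed.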